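A marker proved specific in one set of cases may mark additional things in another. Release of the protein Cdc14, for example, normally announces chromosome separation in yeast meiosis. In cells lacking the checkpoint proteins Mad1 or Mad2, it often occurs beforehand, and nobody knows why. Investigators time separation in these mutants by a different event, loss of the chromosome-linking protein Rec8.

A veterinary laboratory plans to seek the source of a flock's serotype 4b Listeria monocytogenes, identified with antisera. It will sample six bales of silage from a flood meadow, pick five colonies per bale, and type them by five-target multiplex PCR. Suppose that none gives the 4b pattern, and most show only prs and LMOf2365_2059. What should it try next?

Clearing the silage would mean relying on an indirect sign in material that may contain unvalidated types. Whatever shares a sign gets filed under the wrong name and disappears from its own category. The bands are equivalent to Cdc14 release, and unusual clones to the mutants. The sought serotype could therefore already be in the freezer, labelled 1/2b, while the search moves elsewhere.

The two-band pattern is known to arise in 4b strains of sequence type 782, which lack LMOf2365_1900, and in 1/2a strains that have shed lmo0737 and gained LMOf2365_2059. Both occur in surface water. Their presence in silage is only a suspicion, but rerunning the PCR cannot test it. Before collecting more bales, sequence these isolates alongside the flock's, and assign serotypes by core-genome clustering with known references. Full O and H serology would also settle the serotype, although genomes should additionally show whether the flock and silage isolates are closely related.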